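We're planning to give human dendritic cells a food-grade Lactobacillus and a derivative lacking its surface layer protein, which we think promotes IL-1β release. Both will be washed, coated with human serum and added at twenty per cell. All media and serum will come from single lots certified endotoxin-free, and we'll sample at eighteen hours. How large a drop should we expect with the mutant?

Stray endotoxin would be most people's first thought, but your shared, certified lots make it an unlikely source of a difference. What catches my eye is that one alteration could change both the strength of a stimulus and its delivery. Wherever delivery adds to a score, the better-delivered sample looks more potent than it is. On oil-misted agar, one bacterial colony can make a wider surfactant halo than another whose extract is more active, probably because its product dissolves and travels more easily.

For you, delivery means phagocytosis. Macrophages can ingest more of a deletion mutant, especially a serum-coated one, and I would suspect the same of dendritic cells until it is checked. Greater uptake could shrink or erase your drop even if you are right about the protein. Lower uptake could inflate it.

So I can't give you a size: twenty added per cell may mean quite different numbers inside. Measure uptake and IL-1β for both strains, with and without the serum coat. After about 30 minutes, stain bacteria in one colour before permeabilizing the cells and another afterwards, and count those carrying only the second. Bear in mind that opsonization can itself depress IL-1β, and that release may not require ingestion. Explain your result by uptake only if a comparison at matched internal loads supports it, or a cytochalasin D block does, verified by staining for both strains.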